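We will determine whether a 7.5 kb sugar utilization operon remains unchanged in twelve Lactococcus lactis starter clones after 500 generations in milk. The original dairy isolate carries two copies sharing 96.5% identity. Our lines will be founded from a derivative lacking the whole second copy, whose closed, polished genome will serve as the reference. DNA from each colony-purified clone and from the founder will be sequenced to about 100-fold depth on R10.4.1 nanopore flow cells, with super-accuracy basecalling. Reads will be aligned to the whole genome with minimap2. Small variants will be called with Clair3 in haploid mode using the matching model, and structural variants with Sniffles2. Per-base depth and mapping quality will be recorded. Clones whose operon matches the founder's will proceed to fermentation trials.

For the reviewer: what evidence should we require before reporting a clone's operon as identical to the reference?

An empty variant list supports identity only where the reads could have revealed a change, so the issue is whether any part of this operon could escape inspection.

The second copy would be the obvious concern, since reads from similar copies can be misplaced and dilute a true variant. It does not apply here. The lines descend from a derivative lacking that whole copy, and the reference is that derivative's closed genome. There is no second copy to contribute reads or act as a donor for gene conversion, and no need for an assay that distinguishes the two.

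Systematic nanopore errors, chiefly at long homopolymers and methylated motifs, deserve more thought because depth alone does not remove them. With this chemistry, basecalling and matched Clair3 model, I expect few in 7.5 kb. The founder is also sequenced in the same way, so a recurring artefact should appear there too, while a new mutation should distinguish the clone from it. Colony purification makes haploid calling appropriate, because a mutation carried by the chosen cell should be present in nearly all its descendants.

Larger changes, such as an insertion sequence landing in the operon, a deletion or an amplification, are plausible over 500 generations. These could be missed by a small variant caller, but long reads, Sniffles2 and the depth record together should expose them.

I would proceed as proposed, using the evidence the design already produces. Report an operon as identical when every position is covered by confidently mapped reads in both clone and founder, with about 30 reads as a reasonable floor, when depth shows no unexplained step or shift relative to the founder after normalization, and when neither caller supports a change within the operon or across its boundaries. A call shared with the founder indicates a reference discrepancy or a common artefact and should not be counted as evolution. A position with inadequate coverage or an ambiguous call remains unresolved. I am confident that a clone meeting this standard can go to fermentation trials without confirmation on another sequencing platform.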